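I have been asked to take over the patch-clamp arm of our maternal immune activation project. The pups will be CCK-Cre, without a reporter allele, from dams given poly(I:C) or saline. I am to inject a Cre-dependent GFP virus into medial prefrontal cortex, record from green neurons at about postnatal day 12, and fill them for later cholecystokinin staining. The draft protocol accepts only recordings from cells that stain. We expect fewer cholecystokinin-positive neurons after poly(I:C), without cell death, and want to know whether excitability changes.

The acceptance rule is my main problem. At this age and in this region, poly(I:C) leaves extra neurons that contain Cre but have no detectable cholecystokinin. The virus can reach them, and the rule would then remove the very recordings that I most need.

They might be carrying Cre left from earlier transcription, or a gene that is late to start might be making just enough. I would do the same experiment under either account, since recombination only requires the enzyme to be there when the virus arrives.

First I need about three poly(I:C) pups and three saline pups at day 9, my injection age. I will stain one series of sections for Cre and cholecystokinin peptide, and another for Cre protein and Cck transcript. For each pup I will count the Cre-positive cells and work out the fraction without the marker. Similar totals, with a higher fraction after poly(I:C), would tell me that I have access. If the total falls along with the marker, I will try an earlier injection or a permanent lineage label.

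Next comes a pilot. HSV-DIO-GFP at 1 × 10^6 infectious particles/mL, infused at 100 nL/min to 1 µL per site around day 9, gives labeling by day 12. That suits my schedule, although AAV or a later injection might reach the cells equally well. I will inject Cre-negative littermates too, so that leak has its own measurement, and count all green cells before looking at the peptide channel.

At the rig I will choose cells by GFP alone and classify them afterward. Saline pups may also have green cells that fail to stain, so only the excess above their level can be assigned to poly(I:C).

I am striking the acceptance rule. Provided Cre holds and the pilot works, every technically sound recording from a green neuron stays in.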